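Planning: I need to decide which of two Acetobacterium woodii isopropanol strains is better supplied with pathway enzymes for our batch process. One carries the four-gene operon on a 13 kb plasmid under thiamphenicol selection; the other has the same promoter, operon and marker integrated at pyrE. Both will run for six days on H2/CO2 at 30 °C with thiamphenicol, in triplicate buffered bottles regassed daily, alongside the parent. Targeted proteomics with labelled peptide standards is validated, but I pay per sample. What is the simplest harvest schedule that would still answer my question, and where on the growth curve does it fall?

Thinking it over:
The cheapest schedule is one harvest in mid-growth, when the cells are healthy and easiest to compare. The plasmid strain would probably win there on gene dosage. But I would see that early lead whether it lasted all six days or had vanished by day three, and those outcomes could favour different strains. Acetone formation through the CoA transferase benefits from accumulated acetate, so the enzyme present after growth slows may matter a great deal.

Could the ranking really move? The shared promoter should respond similarly in both strains, so regulation alone gives me little reason to pay twice. Dosage is less secure. Plasmid copy number can shift with growth phase, and a burdensome 13 kb construct rewards cells that carry fewer copies or delete part of the operon. Thiamphenicol selects only for the marker, so it cannot guarantee continued expression. The pyrE copy should be steadier. A late harvest alone would also leave me stuck, since a low value could mean poor expression throughout or ample enzyme that had since declined.

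Hydrogen limitation between regassings could shift protein levels too, but both strains get the same regime, and sampling just before regassing keeps that consistent. A slower plasmid strain could look different simply by being younger, which I can handle by timing the first sample from each bottle's optical density. The late sample should follow the clock, because my process does. The parent only has to show that the peptide signals are specific, which needs no time course.

I will take two harvests from each producer bottle, one in active growth at roughly half the expected final density and one on day six, when I expect stationary phase. With one pooled parent sample, that makes thirteen analyses, compared enzyme by enzyme per unit of total protein. A reversal is only a risk, and the plasmid may well lead at both points, but I am fairly confident this is the smallest schedule that speaks for the whole batch.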